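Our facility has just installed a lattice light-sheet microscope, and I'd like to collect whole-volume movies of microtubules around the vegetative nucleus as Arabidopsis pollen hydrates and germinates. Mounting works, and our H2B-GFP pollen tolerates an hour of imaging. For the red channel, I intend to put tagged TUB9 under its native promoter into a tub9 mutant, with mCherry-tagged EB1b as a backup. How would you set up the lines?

Build LAT52::mCherry-MBD, which puts mCherry at the N-terminus of the MAP4 microtubule-binding domain, and cross it with your nuclear line. It reveals filaments before and after germination. Tagged TUB9 gives mostly haze in grains, even in its own mutant, and EB1b stays cytoplasmic. Better optics are unlikely to fix either.

Select a moderate expresser with filaments in grains and tubes, make it homozygous, and confirm that germination, elongation and seed set are normal. Experience elsewhere is mixed, so before booking the microscope, check both stages against wild-type anti-β-tubulin immunofluorescence and discard over-bundled lines.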